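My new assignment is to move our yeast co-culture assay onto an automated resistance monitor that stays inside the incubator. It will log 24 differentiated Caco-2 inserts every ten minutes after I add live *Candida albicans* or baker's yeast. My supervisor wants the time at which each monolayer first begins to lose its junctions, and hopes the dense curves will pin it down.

Fixed electrodes and steady temperature will give me smoother curves, but they measure the same quantity as the handheld meter. Both yeasts will drive it up for about six hours, and *C. albicans* at ten per cell will be dismantling junctions during the climb. However often I sample, the first downturn would date the damage too late.

So the onset has to come from inserts I can sacrifice. I'll keep a matched plate for ZO-1 staining at two hours and for membrane ZO-1 and occludin blots at two, four and six.

I also want to know when the layer leaks. Further inserts will get 1 mg/mL apical Lucifer Yellow, with basal readings at 425 nm excitation and 540 nm emission from zero through eight hours. I'll express the fluorescence gained as a percentage of the yeast-free gain and look for values reliably beyond 100, which I expect only near hour seven. A death assay will help me interpret any leak.

I'll give my supervisor the earliest harvest showing junction loss as the time by which damage has begun, and report the leakage time separately.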